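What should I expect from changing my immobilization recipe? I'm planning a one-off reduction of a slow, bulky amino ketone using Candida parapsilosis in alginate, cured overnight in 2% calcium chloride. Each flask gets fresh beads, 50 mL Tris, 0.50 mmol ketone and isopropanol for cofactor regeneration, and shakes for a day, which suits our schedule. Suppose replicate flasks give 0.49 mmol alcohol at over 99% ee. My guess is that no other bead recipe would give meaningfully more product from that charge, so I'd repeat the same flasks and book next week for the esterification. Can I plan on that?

Obtaining 0.49 mmol of alcohol from 0.50 mmol of ketone is a 98% yield. Only 0.01 mmol remains to be gained, which is probably comparable to the variation from assay and workup, and the ee leaves similarly little room.

For another recipe to do meaningfully better, the present beads would have to be costing product somewhere. An overnight calcium cure gives a firm gel that could slow the diffusion of a bulky substrate, and a protonated amine could associate with alginate carboxylates. Smaller or more lightly cured beads might therefore react faster or retain less material. Yet the supposed yield already includes those effects. Any diffusion limit has been overcome within the day, and finishing sooner has no value on this schedule.

Bead durability could matter over repeated cycles, but each flask receives fresh beads, and Tris does not strip calcium as phosphate or citrate would. Isopropanol toxicity, inadequate cofactor regeneration and an unfavourable equilibrium would all show up as unconverted ketone, of which there can be very little. A higher loading might reveal differences between recipes, but the plan repeats the same charge under the same conditions.

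Provided the replicates do give those figures, the conclusion is close to certain because it follows from the mass balance. Changing the recipe could alter the rate, but could add only about two percentage points of yield. Repeat the same flasks and book the esterification for next week.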